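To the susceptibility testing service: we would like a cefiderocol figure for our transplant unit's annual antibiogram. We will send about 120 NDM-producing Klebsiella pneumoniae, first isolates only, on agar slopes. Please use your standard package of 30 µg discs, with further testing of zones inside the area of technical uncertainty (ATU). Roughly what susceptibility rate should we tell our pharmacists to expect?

Thank you for the details. We can predict the direction of the error better than the rate itself.

That package corrects a convenient test over just one slice of its scale. Where many specimens are close to the decision point, and readings move with the consumables used, mistakes can extend past that slice. Correcting it then improves the total while leaving it lopsided.

For your organisms, the uncorrected mistakes would be susceptible isolates with zones below the ATU. These can make up most of the small zones, probably because of near-breakpoint MICs, disc manufacture and agar composition, as cefiderocol uptake depends on iron. Expect a rate that may be far too low, perhaps low enough for pharmacy to drop the drug. Some resistance is likely to be real, and no correction factor can tell you how much.

Every resistant or uncertain disc result needs an MIC before it enters an antibiogram. As that could be most of your collection, we suggest ordering microdilution for all 120. We would use iron-depleted, cation-adjusted Mueller-Hinton broth and read the first well with a button under 1 mm or only faint haze. Give your pharmacists the number with MICs ≤2 mg/L, subject to the current breakpoint, divided by all isolates tested, with the method stated.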